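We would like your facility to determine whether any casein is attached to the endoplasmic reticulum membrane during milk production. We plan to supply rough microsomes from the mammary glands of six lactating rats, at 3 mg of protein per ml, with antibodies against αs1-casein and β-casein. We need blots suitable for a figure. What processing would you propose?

Thank you for the details. Your question concerns one compartment, but your sample holds two, and anything measured in such a mixture is easily assigned to the wrong part. Surveys of bacteria on ants' body surfaces suffer from this when whole insects are extracted, because gut residents are counted too.

For you, the unwanted interior is the casein-rich lumen. Unless we empty it, the figure will overstate attachment and could show β-casein as membrane-bound. Conventional carbonate treatment at pH 11.2 doesn't fully empty it, even with saponin, DTT and 1 M KCl. For reasons still unsettled, some residue also floats with membranes.

We therefore propose 0.1% saponin in a buffer that disperses casein micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. After 30 minutes at 4°C, we'll pellet and wash the membranes, bring them to 60% sucrose under 40% and 10% layers, and spin at 35,000 g for 15 hours. Soluble protein disulfide isomerase and β-casein should appear in the extraction supernatant, while calnexin and the attached share of αs1-casein should float.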